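Anyone scoring fungal matings would assume that fewer colonies carrying both parents' markers means fewer cell fusions. From my reading, that can be wrong. Mutants that cannot merge their nuclei may fuse perfectly well and still yield few colonies, probably because they arrest or die afterwards. The general point is that a count of finished outcomes loses everything that drops out along the way.

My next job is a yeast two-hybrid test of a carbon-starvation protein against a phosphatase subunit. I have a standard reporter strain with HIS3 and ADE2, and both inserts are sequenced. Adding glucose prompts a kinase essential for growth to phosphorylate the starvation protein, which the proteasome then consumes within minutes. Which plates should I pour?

I too would be inferring an early event from a distant outcome, so any intervening failure would read as a negative. Binding is my equivalent of fusion, and keeping the protein around long enough to drive growth is where I could lose it. On dextrose I'd probably record a false negative. Inhibiting the kinase would just introduce another way to lose colonies.

The mating people turn to microscopy, but I can try repairing the vulnerable step by inhibiting the proteasome. I'll pour separate histidine and adenine selections with 75 µM MG-132, 0.5% DMSO and 0.003% SDS. The detergent stays, because yeast admits the drug poorly. I'll add solvent-and-detergent controls and read everything after three days at 30°C. The dose is only a first guess for my protein, so a negative needs an immunoblot showing that it built up.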